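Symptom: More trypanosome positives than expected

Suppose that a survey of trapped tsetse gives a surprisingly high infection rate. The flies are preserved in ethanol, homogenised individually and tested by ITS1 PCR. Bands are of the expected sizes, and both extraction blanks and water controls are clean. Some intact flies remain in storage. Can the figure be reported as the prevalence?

Possible cause: The homogenate includes the abdomen, and PCR cannot tell swallowed parasites from an established infection. Clean blanks do not address this. Working experience suggests that one infected meal is detectable for up to eight days in the abdomen but only a day or so in the head.

Action: Take the head and proboscis from each remaining fly with a fresh blade and dish, noting any visible blood meal. Extract them together and repeat the PCR. Because wild tsetse go about three days or longer between feeds, this should reduce positives from meals without removing them all. Test some matching abdomens separately, and act on the pattern.

- If abdomen-only positives fall mainly among fed flies and head positives do not, continue with heads.
- If heads are also positive mainly in fed flies, leave out the freshly fed ones.
- If abdomen-only positives are common whatever the feeding state, dissect midguts from a fresh catch.

Reporting: State the tissue tested, and replace "infected" with "trypanosome DNA detected".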